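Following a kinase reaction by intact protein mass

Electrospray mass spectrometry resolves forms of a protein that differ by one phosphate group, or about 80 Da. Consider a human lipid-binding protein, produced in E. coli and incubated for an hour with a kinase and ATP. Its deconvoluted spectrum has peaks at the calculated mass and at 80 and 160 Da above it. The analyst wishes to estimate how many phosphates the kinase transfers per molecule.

A mass spectrum counts phosphate regardless of when it was attached, and E. coli can attach it to serine, threonine and tyrosine in proteins lacking any kinase domain. Assigning every shifted peak to the reaction may therefore overstate transfer. How often this happens is uncertain, so measure a no-kinase aliquot of the same preparation, even after phosphatase treatment, which can be incomplete. For each spectrum, estimate mean phosphate content as Σ(nIₙ)/ΣIₙ, where Iₙ is the intensity of the form carrying n phosphates. Subtract the no-kinase mean, and accept only a reproducible gain requiring ATP and active kinase.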